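Resistant E. coli can look as dead as heat-killed cells in a rapid test that detects dye entering bacteria. This happens when ampicillin is combined with a dye enhancer, possibly because stressed but living walls let dye through. What I take from this reading is that a treatment can act directly on the workings of an assay.

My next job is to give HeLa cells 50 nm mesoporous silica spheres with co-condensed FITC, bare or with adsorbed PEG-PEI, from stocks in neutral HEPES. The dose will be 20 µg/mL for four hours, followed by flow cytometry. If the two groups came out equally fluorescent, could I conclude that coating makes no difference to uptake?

My treatment also touches the source of the signal, so it could shift the reading independently of uptake. Coating replaces ampicillin, and fluorescein emission replaces dye entry. A tie could hide greater uptake of fainter particles.

I'd have guessed that positive charge brightens fluorescein, but the sparse evidence says that PEG-PEI dims these particles 5- to 20-fold in neutral buffer. I'll measure that ratio at equal silica concentration, but won't correct the cytometry with it, since intracellular pH changes brightness again. For liquid samples, I'll digest overnight in 1 M NaOH beside standards from each dosing suspension in the same medium. For uptake itself, I'll confirm with a pH-insensitive label.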